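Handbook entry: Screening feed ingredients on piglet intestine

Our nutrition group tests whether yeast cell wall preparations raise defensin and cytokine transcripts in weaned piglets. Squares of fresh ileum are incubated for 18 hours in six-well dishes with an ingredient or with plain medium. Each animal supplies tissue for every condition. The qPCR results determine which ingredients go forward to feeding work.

Recover whatever the explant has shed and assay it separately before rejecting an ingredient. Cultured ileum loses villi into the medium, and these may be the only place where induction is detectable. This advice rests on limited mouse evidence, so inspect your first piglet pellets for villi.

1. Cut each animal's test and control squares consistently on or off the Peyer's patch, because villi from patch-bearing tissue may give larger responses.
2. Working on ice, transfer all medium with a wide-bore pipette and add cold PBS rinses of the square and dish. Aspirating to waste could discard the responding cells.
3. Pellet the fragments, starting with five minutes at 500 × g and 4 °C. Extend the spin if any still float.
4. Add lysis buffer promptly to protect the RNA. Process the square independently so that its transcripts cannot swamp the pellet's.
5. Check pellet RNA quantity and quality across conditions, since ingredients might affect cell survival.
6. Normalize to a reference gene and calculate 2^−(treated ΔCq − control ΔCq) for each fraction. Use piglets as replicates, because squares from one animal are not independent.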